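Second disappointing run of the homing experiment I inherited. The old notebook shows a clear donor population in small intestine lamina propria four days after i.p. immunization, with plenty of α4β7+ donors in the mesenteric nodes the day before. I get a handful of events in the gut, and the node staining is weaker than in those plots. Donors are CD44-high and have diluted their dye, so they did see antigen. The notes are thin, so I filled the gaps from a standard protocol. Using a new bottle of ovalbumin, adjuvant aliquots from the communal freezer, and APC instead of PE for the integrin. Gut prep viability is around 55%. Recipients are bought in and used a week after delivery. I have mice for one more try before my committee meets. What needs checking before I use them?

Check the adjuvant first. Division shows that donors saw antigen, but gut homing also depends on how they were primed. Ask your predecessor or search the orders for the adjuvant, dose, ovalbumin grade and donor number. Use fresh adjuvant, and compare the ovalbumin specifications, because cruder grades contain endotoxin that may have helped the old response.

Your standard protocol may also call for fewer donors. With OT-II and ovalbumin plus poly(I:C), small transfers give fewer cells and can lower the day 3 α4β7+ fraction in the nodes, which evens out by day 5. Match the old number, or use 50,000 to 200,000 if it is unknown, bearing in mind that this inflates early α4β7.

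Next, test the stain on spare mesenteric node cells. Compare titrated APC and PE conjugates of DATK32 in separate tubes, unfixed, in EDTA-free buffer. If host lymphocytes also look dimmer than in the old plots, suspect detection and return to PE. If only donors look weaker, suspect priming or donor number.

The gut prep needs work regardless, since 55% viability could hide your population, though it cannot explain the nodes. Practice on surplus tissue: remove Peyer's patches, rinse out the EDTA after stripping the epithelium, and digest with collagenase and DNase for about 30 minutes at 37°C. Aim for 80% lymphocyte viability, and digest some spleen alongside to check that your markers survive.

Commit the mice once both tests pass, ideally after two weeks of settling. Take nodes on day 3 and gut on days 4 and 5, including an old ovalbumin group if any remains. Collect spleen and blood too, so you have α4β7 and CCR9 data for your committee even if gut recovery disappoints.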